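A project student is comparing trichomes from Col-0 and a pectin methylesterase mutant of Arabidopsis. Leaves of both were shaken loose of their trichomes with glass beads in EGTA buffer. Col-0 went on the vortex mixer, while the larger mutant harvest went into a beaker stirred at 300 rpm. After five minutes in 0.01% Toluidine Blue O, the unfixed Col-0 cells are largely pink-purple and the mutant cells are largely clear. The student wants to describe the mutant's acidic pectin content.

**1. Do the slides show that the mutant has less acidic pectin?**

They do not. Even normal trichomes are mostly pale at five minutes when released by stirring, and they become pink-purple after about an hour. Vortexing speeds up staining, probably by injuring cells, so handling alone could explain this contrast.

**2. How should the comparison be repeated?**

Stir both genotypes identically. Incubate 20 µL of rinsed suspension with 20 µL of 0.02% aqueous dye for 60 minutes in a closed tube, in the dark at room temperature. Report pink-purple cells as a share of all whole trichomes examined. Matching the stirring without lengthening the stain would still miss most positive cells.

**3. What would make remaining paleness convincing?**

The stained share must have stopped increasing. An hour is only a qualitatively supported starting point, so inspect both genotypes at 5, 30, 60 and 120 minutes, keeping vortexed cells as a dye control, and compare them at a common plateau time. Agreement from Ruthenium Red, which release method does not visibly alter, would strengthen the conclusion.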